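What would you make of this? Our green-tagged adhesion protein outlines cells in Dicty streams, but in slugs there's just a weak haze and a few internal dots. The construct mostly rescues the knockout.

My first guess is that the protein is being removed from the surface after aggregation, and the dots are endosomes. That could be normal, since csA and DdCAD-1 both act mainly early. Rescue shows that the fusion works when needed, but not that it persists in slugs.

1. To test for normal turnover, stain wild-type streams and slugs for the native protein. If it also leaves the membrane, your reporter is right. Check your promoter too, since actin15 activity falls during development.
2. The tag may be failing. If it's mNeonGreen with its own C-terminus free, it can fade in slugs, possibly through degradation. This may not hold everywhere, so compare an Achilles version at both stages. Putting mNeonGreen first, after any signal peptide, may also help if your protein tolerates it. Acidic compartments also quench green tags. Blot both stages for the tag. Persistent full-length fusion suggests a fluorescence or imaging problem, while free tag suggests cleavage or degradation. Try mScarlet-I or Achilles for the former (mCherry fusions can aggregate in slugs), or a different linker or tag position for cleavage. Red tags survive in lysosomes, so expect more dots.
3. Depth may be blurring the outlines, leaving haze and autofluorescent vesicles. Image the outermost cells with an immersion objective, flattening the slug under thin agar.

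I'd start by mechanically dissociating a few slugs and immediately imaging them beside stream cells and untagged slug cells at identical settings. If outlines reappear, blame the optics. If untagged cells have the same dots, those are autofluorescence. Without an antibody to the native protein, a knock-in tag is your best fallback.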